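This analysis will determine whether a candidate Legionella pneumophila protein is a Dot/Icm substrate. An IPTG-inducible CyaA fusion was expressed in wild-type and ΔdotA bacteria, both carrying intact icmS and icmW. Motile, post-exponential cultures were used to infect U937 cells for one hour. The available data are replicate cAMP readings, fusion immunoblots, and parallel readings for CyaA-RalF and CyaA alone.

The post-exponential data will be analyzed as collected. An earlier harvest is needed when a strain lacks IcmS, because it degrades DotL on entering stationary phase and loses export even of adaptor-independent effectors. Both strains here have their adaptors, so the conventional timing is appropriate.

We will confirm comparable fusion expression and compare log-transformed cAMP between strains across biological replicates. The candidate will be called a substrate if its wild-type signal clearly exceeds both its ΔdotA signal and that of CyaA alone, provided RalF shows the expected DotA-dependent delivery.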